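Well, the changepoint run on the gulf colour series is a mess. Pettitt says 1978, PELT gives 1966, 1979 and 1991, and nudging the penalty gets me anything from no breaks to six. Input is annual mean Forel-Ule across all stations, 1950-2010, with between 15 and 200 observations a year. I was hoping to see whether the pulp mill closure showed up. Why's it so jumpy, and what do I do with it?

My best bet is that your annual means reflect changing sampling as well as changing water. If the mix of stations or months shifts, the mean steps with it, so a few extra inshore visits can look like browning. Unequal precision adds to that: a mean of 15 readings is nearly four times as noisy as one of 200, while the usual PELT cost assumes constant variance. Gradual trends and runs of wet years can also get chopped into false steps.

The methods disagree less than it seems, though. Pettitt can only find one break, and its 1978 is essentially PELT's 1979.

The quickest check is to plot which stations and months were sampled each year, then rerun using only consistently visited stations in one season. Breaks that vanish and coincide with coverage changes are probably artefacts. Breaks beside thin years suggest noise, while evenly spaced steps in one direction suggest a trend.

If the 1978 step is upward, also plot classes by year for turbid samples (Secchi roughly 2 m or less). Early crews may have carried only the Forel set (1-11), so adding the Ule set (12-21) would look like browning. If early readings stop at 11 where comparable later ones often exceed it, use only the years after high classes begin appearing consistently, or Secchi depth if that leaves too few before the closure.

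To fix the series, fit the individual readings with year as a factor, plus station and month, and extract the year effects and their standard errors. An ordinal model suits Forel-Ule best, but a linear one is a reasonable first pass. Run PELT on those effects with a minimum segment of about eight years, using CROPS to see which breaks survive a wide range of penalties. If you use R's cpt.mean, divide by the residual standard deviation first, because it assumes unit variance.

For the mill, test the known closure date directly, which is more powerful than searching for breaks. Take the annual difference between stations near the outfall and distant ones, then fit a step and slope change at closure, allowing for autocorrelation and downweighting thin years. That cancels much of the shared weather and exposes a local recovery that a gulf-wide mean would dilute. If you have no usable distant stations, fit the near ones alone with river flow as a covariate, accepting weaker attribution.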